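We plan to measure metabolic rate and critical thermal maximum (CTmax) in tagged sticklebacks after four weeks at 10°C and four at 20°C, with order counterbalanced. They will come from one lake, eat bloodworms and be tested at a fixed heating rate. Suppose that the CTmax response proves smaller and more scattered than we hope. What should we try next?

Your subjects will share test conditions without sharing a recent past, and physiology can lag well behind a change of surroundings. Even housing can do this: C57BL/6J mice kept alone from a day before watching others receive shocks show weaker fear learning afterwards, through an unknown mechanism.

For you, the earlier housing is the first tank temperature. If half the fish retain warm tolerance, their responses will shrink, making the population seem less plastic and more variable.

In sticklebacks this is only a suspicion. In killifish, though, warm acclimation and testing leave CTmax about 1°C higher and metabolism lower after four cold weeks, with no detectable reverse effect for counterbalancing to offset.

Before adding animals, contrast the orders separately at 10°C and 20°C. Warm carryover should produce a gap only in the cold. If so, estimate the mean response from first-period data. Then repeat cold first with constant-temperature controls, or try six to eight weeks after cooling, checking for a plateau in spare fish.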